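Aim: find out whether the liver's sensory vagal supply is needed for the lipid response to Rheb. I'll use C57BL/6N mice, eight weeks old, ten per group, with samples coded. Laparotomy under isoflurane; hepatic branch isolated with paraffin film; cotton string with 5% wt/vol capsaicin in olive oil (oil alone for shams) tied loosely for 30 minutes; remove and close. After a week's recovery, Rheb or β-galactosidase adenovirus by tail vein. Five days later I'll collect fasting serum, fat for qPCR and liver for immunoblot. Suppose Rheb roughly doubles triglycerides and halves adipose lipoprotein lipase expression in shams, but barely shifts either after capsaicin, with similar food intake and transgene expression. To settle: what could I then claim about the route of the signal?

I could claim that capsaicin-sensitive sensory fibres in the hepatic branch of the vagus are needed for most of the rise in serum triglycerides and fall in adipose lipoprotein lipase expression caused by hepatic Rheb. That supports a signal leaving the liver by vagal afferents towards the brainstem. The statistic to report for each readout is the interaction between vector and nerve treatment, with its confidence interval.

Capsaicin applied around a nerve disables TRPV1-bearing sensory fibres while largely sparing motor fibres, which gives a direction that cutting the branch would not. The shams share the laparotomy, nerve handling, string and oil. Similar transgene expression shows that the liver received the same stimulus, and similar food intake makes feeding an unlikely explanation.

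Could capsaicin have reached the splanchnic sensory fibres, so that I am crediting the wrong nerve? To remove nearly the whole response that way, it would have to disable most of the relevant fibres for the following twelve days. Here a poorly water-soluble compound is held in a small volume of oil on a string, separated from surrounding tissue by film, and removed after 30 minutes. The splanchnic nerves and coeliac ganglia lie deeper, away from the application site beside the oesophagus. Desensitisation through the circulation generally takes injected doses of roughly 50 mg/kg or more, over a milligram per mouse. A string carrying roughly 5 to 10 microlitres holds 0.25 to 0.5 mg, and much of that leaves with it. Any stray exposure should be far too small to explain an almost complete block, so the attribution to the hepatic branch stands.

I would write: "Hepatic Rheb expression raises serum triglycerides and suppresses adipose Lpl expression through a pathway that requires capsaicin-sensitive afferents in the hepatic vagal branch."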